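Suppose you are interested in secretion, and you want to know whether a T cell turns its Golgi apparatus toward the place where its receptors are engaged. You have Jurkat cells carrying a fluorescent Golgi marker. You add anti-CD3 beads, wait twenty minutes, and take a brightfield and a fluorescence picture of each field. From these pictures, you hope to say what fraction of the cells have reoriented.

Most of you would measure from Golgi to bead and call short distances polarized. But Jurkat cells can readily swallow these beads, and a swallowed bead may end up beside the Golgi simply because space is tight. Your pictures cannot reliably tell the difference. So stimulate the cells on flat, antibody-coated glass, collect z-stacks, and ask whether the Golgi sits low and centered over the contact. Would primary T cells solve the problem? They can swallow beads too. With them, check membrane-stained stacks, count only beads shown to be outside, and move to glass if many are inside.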